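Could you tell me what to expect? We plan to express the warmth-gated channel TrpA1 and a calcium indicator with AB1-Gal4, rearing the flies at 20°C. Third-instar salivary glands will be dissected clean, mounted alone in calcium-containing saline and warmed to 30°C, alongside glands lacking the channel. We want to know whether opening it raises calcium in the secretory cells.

You are trusting a driver's tissue label to confine a manipulation, which goes wrong when unlisted cells also respond and their effects are credited to the target. With the death gene hid, for instance, AB1-Gal4 leaves no surviving larvae, probably because it is active in vital tissues too.

That requires other tissues to be present while the transgene acts. Your channel stays shut during rearing and opens only when the gland is alone in the dish, so no other organ can contribute. Keep AB1-Gal4 and proceed as planned. Calcium should rise on warming, and you can attribute any excess over the controls to TrpA1 in the gland.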